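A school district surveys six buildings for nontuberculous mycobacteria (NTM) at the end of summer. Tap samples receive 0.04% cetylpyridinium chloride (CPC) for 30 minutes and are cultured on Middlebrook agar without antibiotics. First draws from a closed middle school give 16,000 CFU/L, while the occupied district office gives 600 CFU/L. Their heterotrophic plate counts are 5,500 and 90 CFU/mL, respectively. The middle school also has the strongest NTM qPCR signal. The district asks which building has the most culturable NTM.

**1. Most people would sort the buildings by colony count and cite qPCR as confirmation. Why does that fall short?**

CPC removes only part of the competing flora. Where that flora is abundant, survivors can make up over nine tenths of the colonies, whereas plates from cleaner taps usually carry mostly NTM. The top count may thus be inflated tenfold or more. Stagnation can favor both groups, so a strong qPCR signal does not tell you what grew. The useful warning is the school's heterotrophic count. Thousands per mL suggest trouble and under about 200 is reassuring, although these are unvalidated guides.

**2. What procedure gives a defensible ranking?**

Collect first-draw and fully flushed water, measuring heterotrophs and disinfectant residual in each. Plate suspect samples at several volumes, aiming for 1–300 colonies. Run antibiotic-containing medium alongside and check its recovery.

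Then comes the decisive work of identification. Pick at least 10% of colonies at random. Take more where NTM are rare, because zero among n picks still allows a share near 3/n. Use MALDI-TOF with bead beating, a mycobacterial library and a known mycobacterium as a control. Record NTM, other organisms, unidentified isolates and failed subcultures separately, and examine unidentified isolates by acid-fast stain or sequencing. For every sample, calculate:

Adjusted CFU/L = presumptive CFU/L × (NTM isolates ÷ isolates analyzed).

Never transfer a fraction between buildings or flush stages. Rank again, showing both counts and the number analyzed.

**3. Suppose 1 of 40 school isolates and 18 of 20 office isolates are NTM. What should the district hear?**

The adjusted counts would be 400 and 540 CFU/L, so the school's apparent lead disappears, although an estimate resting on one isolate is imprecise. NTM may still be plentiful there. Competitors mask them and CPC kills some, while qPCR includes dead cells. Report both measurements and flag the school's culture as compromised.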